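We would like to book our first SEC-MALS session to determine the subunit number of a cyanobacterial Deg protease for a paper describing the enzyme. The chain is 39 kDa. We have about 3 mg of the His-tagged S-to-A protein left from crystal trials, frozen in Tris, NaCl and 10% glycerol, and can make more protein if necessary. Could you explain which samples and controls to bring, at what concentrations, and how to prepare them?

Make some fresh wild-type protein and bring it alongside the mutant. Inactive Deg proteases often retain E. coli substrates that lock them into larger cages, so the mutant alone could give you the wrong subunit number for your paper. The S-to-A change itself might also alter assembly, which stripping out substrates wouldn't fix. Your enzyme may be unaffected, but if the two differ, report intact, active, substrate-free wild type as the resting state.

1. Bring wild type at about 0.5, 1.5 and 4 mg/mL to reveal concentration dependence, allowing 150 µL per 100 µL injection. Purify it quickly in the cold, check for self-cleavage by gel or intact mass, and confirm that it cuts beta-casein. Remove the tag from a portion if you can.

2. Prepare the mutant at the same concentrations, which uses about 1 mg.

3. Include BSA at 2 mg/mL to check the detectors, plus a buffer blank.

4. To test substrate-driven assembly, add runs of mutant with a twofold molar excess of beta-casein, and casein alone.

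Exchange everything into filtered 20 mM HEPES pH 7.5 with 150 mM NaCl, or your assay buffer, since Deg assembly can depend on pH. Omit glycerol if possible for a steadier refractive index baseline, and bring a litre for overnight equilibration. Spin samples for ten minutes just before injection, and have the extinction coefficients handy.

Book a full day. A Superdex 200 Increase separates monomers (39 kDa), trimers (117 kDa) and hexamers (234 kDa), while Superose 6 is better for cages of twelve or more subunits.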